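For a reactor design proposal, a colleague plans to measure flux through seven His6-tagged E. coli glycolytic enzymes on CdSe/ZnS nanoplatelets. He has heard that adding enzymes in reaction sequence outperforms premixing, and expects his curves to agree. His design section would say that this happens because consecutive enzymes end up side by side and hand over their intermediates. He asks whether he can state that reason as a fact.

Clusters formed when tagged multimers cross-link these particles give different fluxes depending on assembly order. Pathway order outperforms premixing, and reverse order falls below it. That ranking does not establish his explanation, however. Order may set the enzymes' positions and so affect the transfer of intermediates. It may instead decide which enzymes get the limited surface, where binding speeds some of them up.

Premixing also changes timing, mixing and when the particles enter. He should therefore include reverse order, which takes as long as pathway order and so rules out timing alone as the cause of a difference between them.

Because results differ between labs, he needs to confirm the gain himself. He should add enzymes to the platelets 10 minutes apart in each direction, and compare these with a premix and a particle-free control, using three independent preparations each and matched amounts and incubation.

The proposal should justify the assembly method by the flux he measures, and present enzyme placement and access to the surface as possible explanations.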